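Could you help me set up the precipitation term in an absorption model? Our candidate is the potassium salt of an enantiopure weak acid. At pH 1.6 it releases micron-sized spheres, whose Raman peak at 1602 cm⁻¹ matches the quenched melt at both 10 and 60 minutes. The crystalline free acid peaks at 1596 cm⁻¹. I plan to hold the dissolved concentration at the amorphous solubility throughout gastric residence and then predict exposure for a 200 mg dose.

That concentration is justified only while the spheres remain amorphous, which your data have not established. A second polymorph could also peak at 1602 cm⁻¹ and inherit the spherical shape. It would be less soluble, so your model could overpredict exposure. How commonly this happens is unknown, so test your compound before fitting anything.

1. Repeat the dissolution, sampling at perhaps 2, 5, 10, 20, 40 and 60 minutes. Keep the solid's surface, the suspension and any opaque deposit apart, and examine them at once in their medium. Follow pH so that redissolution from neutralized acid is recognized.

2. Acquire complete spectra, covering 2850–3100 cm⁻¹, against salt, melt and crystalline acid. Average about five crystals in different orientations to even out intensities. Flag any shift or shoulder absent from the melt.

3. Most importantly, look for a lattice in every sample using second harmonic generation, both inside and around the spheres. Enantiopure crystals lack inversion symmetry and can give this signal, whereas amorphous drug gives none in bulk. Rule out fluorescence by finding a sharp peak at half the excitation wavelength. Register the images with Raman maps, preferably stimulated Raman for speed, to separate precipitate from potassium salt.

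4. Turn the polarization before accepting a negative, as orientation can hide crystals. Substitute polarized microscopy or diffraction if the instrument is unavailable, or if you later model the racemate, which may be centrosymmetric.

5. Identify any ordered product by powder X-ray diffraction in independent runs. Forms can vary between runs and change on drying.

Apply the amorphous solubility only over the interval when spectra match the melt throughout and no order appears. If crystals emerge, add a conversion step using the observed range of onset times, and measure that solid's solubility and dissolution rate. Values for your existing crystal may not apply.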